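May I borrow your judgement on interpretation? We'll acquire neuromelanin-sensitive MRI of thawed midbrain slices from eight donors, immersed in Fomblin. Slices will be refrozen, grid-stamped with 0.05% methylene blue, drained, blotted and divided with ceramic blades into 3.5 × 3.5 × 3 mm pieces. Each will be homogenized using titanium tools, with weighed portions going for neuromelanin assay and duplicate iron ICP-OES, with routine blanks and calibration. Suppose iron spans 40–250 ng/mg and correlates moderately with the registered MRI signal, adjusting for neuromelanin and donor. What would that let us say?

Each piece weighs roughly 38 mg and, on a wet-weight basis, holds about 1.5–9 µg of iron. Losses or additions would therefore need to approach a microgram, and vary between pieces, to reshape the sixfold range.

Thawing and blotting can remove some soluble iron, but most remains in the tissue within ferritin, haemosiderin and neuromelanin, and Fomblin extracts essentially none. Ceramic and titanium add negligible iron. A microlitre of stamp solution contains only 0.5 µg of dye, with far less iron impurity. Homogenization makes the weighed portions comparable, and ordinary acid digestion followed by the plasma recovers iron regardless of its original form. Matrix effects might shift readings by roughly 5–10%, but similar tissue digests would shift together, leaving the correlation almost unchanged.

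The remaining concern is what that total represents. Pigment-bound, ferritin and residual blood iron all enter one number. Because neuromelanin binds iron, a noisy pigment assay could also leave iron standing in for some unmeasured neuromelanin. However, much midbrain iron lies outside the pigment, so explaining a moderate association entirely this way would require both tight coupling and a poor assay.

The result would support saying that, within donors and at comparable measured neuromelanin, total tissue iron is associated with the MRI signal, consistent with iron contributing to the contrast. The concentrations are plausible for midbrain, and a preparation artefact is unlikely. It would not identify the responsible form of iron, prove causation or establish the size of the effect in living brain.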